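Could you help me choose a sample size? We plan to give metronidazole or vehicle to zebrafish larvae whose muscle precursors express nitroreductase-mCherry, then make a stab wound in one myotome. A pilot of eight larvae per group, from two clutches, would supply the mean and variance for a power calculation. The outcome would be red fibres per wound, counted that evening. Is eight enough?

Before choosing a number, look at how your outcome treats possession of a marker as proof of origin. Markers can pass between neighbours, and the recipient then acquires a false identity. Human natural killer cells, for instance, pick up the T cell marker CD3 on contact with activated T cells, and standard sorting rules wrongly discard them.

Your mistake would be wrongful inclusion. In ablated larvae, existing fibres can turn red within hours of injury, probably by absorbing mCherry from dying precursors, without any fusion at all. Vehicle larvae don't show this, so it selectively inflates the treated count. Your pilot would misjudge the effect of ablation, and more animals would only measure the wrong quantity more precisely.

Redesign the pilot first. Take matched 3D stacks before the stab, that evening and daily for about three days, including unwounded myotomes. Set aside fibres that were red beforehand and wound fibres whose early colour fades, and report them separately. Count those that acquire lasting label from roughly one to two days, taking the timing from your vehicle group. Base the power calculation on the mean and variance of that count.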